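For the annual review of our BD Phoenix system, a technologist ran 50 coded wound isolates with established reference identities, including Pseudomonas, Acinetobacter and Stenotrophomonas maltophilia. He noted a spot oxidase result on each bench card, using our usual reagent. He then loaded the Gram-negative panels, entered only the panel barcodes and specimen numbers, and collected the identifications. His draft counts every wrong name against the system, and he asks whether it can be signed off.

His scoring is appropriate. Wrong names for S. maltophilia can originate outside a panel when the software requires a separate oxidase result, as MicroScan's does. Oxidase products can disagree on this species, and a positive entry can change the identification. That is when checking with another manufacturer's reagent and recalculating is worthwhile.

In this run, the instrument received only barcodes and specimen numbers, and it identified the organisms from its own wells. The oxidase readings never left the bench cards. Changing the reagent could not have changed any name, so there is no reason to compare products.

The remaining review is routine. Confirm that the panel controls passed, then check purity, labeling and inoculum density for each discrepant isolate. Repeat those panels according to normal policy, keeping the original results in the record. Calculate accuracy as correct first identifications divided by 50, and list wrong names, unidentified isolates and repeat outcomes separately. Include a confidence interval, because the set is small. With those items in place, the report can be signed.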